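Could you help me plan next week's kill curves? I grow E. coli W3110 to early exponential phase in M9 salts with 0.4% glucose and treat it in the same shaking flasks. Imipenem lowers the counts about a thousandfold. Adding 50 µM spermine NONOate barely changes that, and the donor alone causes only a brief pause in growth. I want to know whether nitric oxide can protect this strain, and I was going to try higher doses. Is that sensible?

Yes. A weak effect calls for a change of medium when it comes from rich broth, where enteric cells appear to hold on to their proton motive force despite NO. Your cells are already grown and treated in minimal glucose, so that concern does not arise. Your dose is low and its effect on growth is brief, which makes a dose series the right next move.

1. Keep your medium, starting density, shaking and imipenem concentration as they are. A thousandfold kill leaves plenty of room to see rescue.

2. Prepare fresh donor in cold, dilute alkali, since it starts releasing NO at culture pH. Try 50, 150, 375 and 750 µM, with equal vehicle in every flask and the same timing relative to the antibiotic.

3. Run each concentration with and without imipenem, alongside untreated and imipenem-only flasks. A nonlethal dose of CCCP, also with and without drug, makes a useful positive control. Start around 50 µM and reduce it if necessary.

4. Plate at the start and at your usual time points, washing or diluting away the drug. Follow growth as well, and use independent cultures on separate days.

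5. Divide each final count by its starting count. Express protection as the base-ten logarithm of survival with both compounds over survival with imipenem only, and plot it against dose. Exclude doses at which the donor kills by itself, because lethal NO can work together with the drug.

If protection climbs with dose, report that for W3110 in M9 glucose. If it appears early and then fades, suspect that the NO has run out. If only CCCP rescues, look into donor decay and detoxification, and use DiSC3(5) to see how far membrane potential actually falls. Meanwhile, your present reading stands: 50 µM gives little protection under these conditions.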